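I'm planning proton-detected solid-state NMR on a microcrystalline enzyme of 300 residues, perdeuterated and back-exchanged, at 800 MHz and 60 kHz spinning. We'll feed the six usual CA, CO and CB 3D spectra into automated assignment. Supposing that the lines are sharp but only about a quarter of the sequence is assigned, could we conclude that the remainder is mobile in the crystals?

That inference treats a failure to identify something as a failure to detect it. Any matching procedure can leave an item unplaced for two reasons: its data are missing, or they fit in several places. The second grows more common in a crowd.

Your software must collect carbon shifts under each amide and then seek a neighbour with the same values. With 300 residues, coincident amides and similar carbons will probably allow many arrangements. Perfectly rigid segments could go unassigned, and you would overstate the disorder. A well-ordered membrane barrel of similar size can give equally low coverage, and one extra pair of linking spectra can roughly double it. Support for that is slim, so it is only a suspicion for your enzyme.

To check, first compare the number of (H)CANH peaks with the number of assigned residues. A large surplus would point to trouble with linking. Also include one complete pair in your original booking: either 4D (H)COCANH and (H)(CO)CACONH, if trials show enough signal, or the nitrogen-linking 3Ds (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. If ambiguity is responsible, adding the pair should raise coverage, whereas it cannot restore signals lost to motion or incomplete exchange. Extend the assignments manually, and investigate mobility only in the gaps that remain.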